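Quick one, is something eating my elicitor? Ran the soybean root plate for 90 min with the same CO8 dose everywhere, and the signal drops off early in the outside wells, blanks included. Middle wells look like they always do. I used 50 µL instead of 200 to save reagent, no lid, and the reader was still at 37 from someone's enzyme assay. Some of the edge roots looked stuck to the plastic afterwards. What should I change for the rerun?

Your wells are most likely drying out. An uncovered 50 µL at 37 °C can lose a good fraction of its volume in 90 minutes, fastest at the edges, and the stuck roots fit that. Elicitor breakdown wouldn't explain the blanks dropping too. Heat stress may contribute, since the outer wells also warm first.

For the rerun, go back to 200 µL and set the reader to 22 to 25 °C. Turn the heater off well ahead and check the actual temperature, because many readers can't actively cool. Use an optically clear seal after adding the elicitor, or a clear lid if the reader accepts one. Fill the outer ring with water, keep samples in the inner 60 wells, and scatter treatments and blanks among them. If reagent is tight, 100 µL under a seal should do, provided the roots stay submerged.

To confirm, compare the liquid left in edge and middle wells if the plate has only just come out, or weigh a plate of 50 µL water wells before and after the same run. If the edge effect survives cooling and sealing, let the plate and solutions equilibrate longer and check for reader position bias with a uniform reagent plate.

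Discard this run's edge data, and treat the middle wells as qualitative, since they were warm too.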